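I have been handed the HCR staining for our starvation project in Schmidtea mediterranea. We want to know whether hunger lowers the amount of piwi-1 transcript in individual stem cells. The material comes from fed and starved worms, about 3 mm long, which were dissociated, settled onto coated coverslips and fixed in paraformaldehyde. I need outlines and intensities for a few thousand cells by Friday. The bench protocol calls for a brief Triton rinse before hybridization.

These cells lie in a single layer, with no tissue between them and the probe solution. That settles how much pretreatment I need.

If I had intact worms, I would worry about buried stem cells being too dim to outline. There I would follow bleaching with DEEP-Clear S1 for 30 minutes at 37°C, because it improves both brightness and labeling at depth, whereas proteinase K mostly helps penetration. But dissociated planarian cells label well without S1, and there is no interior here to reach.

So I will follow the bench protocol: permeabilize briefly, hybridize, wash, amplify overnight and counterstain the nuclei. Fed and starved coverslips will go through together, using the same probe and hairpin mixes, and a no-probe coverslip will show me the background. I will use our usual Fluoromount-G, since Scale S4 would abolish the fluorescence.

Then I will image at fixed, unsaturated settings, segment the cells, subtract background and compare intensities, treating each independent cell preparation as a replicate.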